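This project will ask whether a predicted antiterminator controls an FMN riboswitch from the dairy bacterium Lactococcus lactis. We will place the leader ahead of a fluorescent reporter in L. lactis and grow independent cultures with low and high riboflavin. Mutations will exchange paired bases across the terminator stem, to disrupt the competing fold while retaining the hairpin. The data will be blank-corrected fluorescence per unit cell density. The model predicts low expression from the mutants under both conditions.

**Rationale.** We will introduce exchanges gradually. In the B. subtilis yxjA riboswitch, on a reporter plasmid in E. coli, several swaps can impair termination despite unchanged complementarity and GC content. A single extensive mutant could therefore stay on and lead us to reject a correct model. The yxjA thresholds are not established for our terminator or host, so we will check for the effect here.

**Constructs.** We will identify every terminator pair whose 5′ base also pairs in the predicted antiterminator. From each end of that segment separately, we will build one, two and three cumulative swaps. Both ends are included because number alone does not predict damage in yxjA. This arrangement is practical, with no demonstrated advantage over alternatives.

**Primary analysis.** Every mutant will be measured beside the unmodified leader at both riboflavin levels. The endpoint is the smallest change that holds expression low at both. A series will be lengthened only while switching persists and no mutant has locked off.

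**Persistently bright mutants.** These will be checked before being counted against the model. We will remove the aptamer, including the upstream antiterminator strand, at identical boundaries in mutant and unmodified reporters. Both will be read with blank and no-terminator controls, and the unmodified deletion must be dim for the comparison to count.

A mutant signal exceeding it beyond replicate scatter will be classed as terminator leakage, prompting fewer swaps or work from the opposite end. Equally low signals will prompt a search for unintended pairing with the removed region, followed by redesign. We will report the location of a defect without assigning a mechanism.

**Contingency.** If termination fails before any mutant locks off, we will first try altering the upstream antiterminator strand. This option is unproven, and effects on aptamer pairing could confound it.

**Decision.** Once a small swap gives low expression under both conditions, we will report support for the model and end construction.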